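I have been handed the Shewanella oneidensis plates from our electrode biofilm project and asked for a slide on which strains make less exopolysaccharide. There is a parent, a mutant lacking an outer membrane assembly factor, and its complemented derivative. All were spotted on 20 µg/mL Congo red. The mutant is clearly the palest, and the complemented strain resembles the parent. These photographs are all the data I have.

My first thought is to label it a low producer, but I have never seen it grow without dye. With a faulty outer membrane, it might be inhibited by this ordinary dose and leave less material to color. The rescue doesn't help me choose, since it would bring back dye tolerance too. I know of only limited evidence, from another species, so I need counts.

I'll repeat the spots with dye-free partners and, because crowding hides deaths, plate triplicate tenfold dilutions on both media. Titer with dye over titer without gives me plating efficiency. Parent efficiency over mutant efficiency gives fold sensitivity.

I also need separate calcofluor white and trypan blue plates, starting at 50 and 20 µg/mL and going lower if growth suffers. I'll include a known nonproducer to check that they discriminate in Shewanella.

If both stains fade at equal growth, I'll report less exopolysaccharide, with or without sensitivity. If only survival falls, I'll report dye sensitivity and no detectable polysaccharide defect. For today, my slide will say that the spot is pale and the cause is unresolved.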